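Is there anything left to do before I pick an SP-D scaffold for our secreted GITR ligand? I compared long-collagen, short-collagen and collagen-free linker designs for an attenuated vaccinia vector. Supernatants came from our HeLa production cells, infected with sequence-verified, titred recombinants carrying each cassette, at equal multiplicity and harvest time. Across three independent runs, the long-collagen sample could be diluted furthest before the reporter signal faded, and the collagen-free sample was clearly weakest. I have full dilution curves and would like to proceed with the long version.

Rank the designs by activity per volume from the curves you already have, and take the long-collagen virus forward if its lead holds below saturation.

There is reason to doubt this sort of ranking when it comes from transfer plasmids transfected into infected cells. Collagen-containing SP-D fusions can look best there and then express poorly from the viral genome. The evidence for that is narrow, but it justifies building a collagen-free virus alongside a plasmid winner. Your supernatants came from the recombinants themselves, in your production cells, so any effect of genomic expression is already included in your measurements.

You can finish the selection in the ordinary way.

1. Choose one reporter signal that is comfortably above background and below the plateau. For every curve, interpolate the dilution factor that gives this signal. A larger factor means more activity per volume.
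2. Within each run, divide the long design's factor by that of each alternative. Check that the advantage holds across the independent infections and exceeds normal assay scatter.
3. Examine equal supernatant volumes on a reducing immunoblot, using an antibody to an epitope present in all three fusions. This documents secretion and helps explain whether the lead reflects more protein or more active protein. A brighter collagen-free band would not overturn the activity result.
4. Compare replication of the chosen virus with empty vector, if you have not done so already. Equal input titres do not establish equal growth.
5. If replication matches, bank the long-collagen recombinant and record the infection and harvest conditions used to select it.

You do not need to build more viruses or discount the result because the winner contains collagen. You have measured the output on which the decision should rest, and your reading of it is sound.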